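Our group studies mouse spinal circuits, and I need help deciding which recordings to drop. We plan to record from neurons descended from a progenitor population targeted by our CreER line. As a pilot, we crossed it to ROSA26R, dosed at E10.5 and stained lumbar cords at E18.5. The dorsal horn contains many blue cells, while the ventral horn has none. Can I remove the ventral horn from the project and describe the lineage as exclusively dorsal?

The natural move is to record wherever the blue cells are and discard the rest. That could exclude real descendants, because staining needs both timely recombination and continued reporter expression.

Start with timing and efficiency. Your pulse marks cells roughly 12 to 48 hours later, when many ventral neurons have already been born. Compare E8.5, E9.5 and E10.5 pulses, confirm Cre activity in the progenitors, and remove any neomycin cassette left in the driver.

If the ventral horn remains empty, set up parallel crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which shows neurons but not progenitors. Examine both at E18.5 using equal dosing and the same lumbar levels. Ventral neurons seen only with Tau suggest a ROSA26R miss, provided that no-tamoxifen controls are clean.

ROSA26R generally covers adult forebrain neurons well, yet appears to skip some in Fgf8-CreER and Fgf17-CreER lineages. Labs disagree, and this qualitative forebrain evidence may not extend to the cord, so let your own comparison decide. Until then, describe a ventral contribution as undetected with this driver, timing and reporter.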